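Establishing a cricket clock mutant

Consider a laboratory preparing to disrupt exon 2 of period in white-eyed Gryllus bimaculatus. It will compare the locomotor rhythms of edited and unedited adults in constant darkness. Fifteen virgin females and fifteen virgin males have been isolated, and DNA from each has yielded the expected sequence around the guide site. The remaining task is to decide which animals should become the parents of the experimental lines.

A sequence describes only the chromosomes that amplified. This strain can harbor a large period deletion that includes exon 2, so a heterozygote reads as wild type. Homozygous descendants resemble engineered knockouts and, among controls, diminish the apparent effect of editing.

The decisive requirement is therefore two intact copies in every parent. Measure exon 2 by quantitative or digital PCR relative to a single-copy autosomal locus, validating the assay locally. A ratio near 1 qualifies an animal, whereas 0.5 indicates a carrier. Mate qualified animals in single pairs, and check offspring copy number and rhythms before merging families.

Also amplify exons 1, 2 and 3 beside an unlinked control. Persistent loss of exons 2 and 3 alone suggests a homozygote, which can be confirmed by sequencing cDNA amplified between exons 1 and 16.

Finding no homozygotes offers little reassurance. Under random mating, an autosomal allele at frequency q gives q² homozygotes and 2q(1−q) carriers, or 1% and 18% if q is 0.1. The deletion is documented from one colony, so each laboratory must establish its own status.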